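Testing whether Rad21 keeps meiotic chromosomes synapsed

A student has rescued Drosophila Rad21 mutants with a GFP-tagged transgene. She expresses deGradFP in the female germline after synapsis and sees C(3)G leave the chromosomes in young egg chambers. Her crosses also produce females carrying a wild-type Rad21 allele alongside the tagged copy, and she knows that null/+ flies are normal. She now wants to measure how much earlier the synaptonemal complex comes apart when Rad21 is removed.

The most important choice is a baseline in which no Rad21 is destroyed. Induced tagged/+ females do not meet that requirement. Whereas a null heterozygote assembles its chromosomes with protein that remains intact, a tagged heterozygote incorporates vulnerable subunits and later loses them. Expect roughly half the full phenotype, all of which would be subtracted from the answer if these flies were the reference. One unproven explanation is that each attachment needs several intact cohesin complexes.

1. Make tagged Rad21 the sole source in the main experimental females.
2. Collect siblings of the same Rad21 genotype without the driver or degrader as negative controls. Use a parent heterozygous for that transgene, or set up a parallel cross.
3. Treat induced tagged/+ females as a partial-loss group, with uninduced counterparts of their own.
4. Express the degrader in flies with only wild-type Rad21 to test toxicity. Examine uninduced null/+ flies to test dosage.
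5. Verify that the complex first assembles normally and that the uninduced, toxicity and dosage controls agree.
6. Stage egg chambers by size in equatorial sections. In about 30 ovarioles per genotype, record when C(3)G becomes nucleoplasmic with only dots on chromatin. Centromeric patches persist, so do not wait for them to vanish.
7. Compare each induced group with its uninduced control by a Mann-Whitney test. Differences may be smaller than one stage.
8. Repeat using TEV cleavage at each of two positions. A heterozygous phenotype seen with both cleavage and degradation is unlikely to come from poisonous fragments.

This guidance rests on one protein in one tissue, expressed from tubulin-promoter transgenes, and other laboratories have had mixed results. Endogenous tagging may change the vulnerable share of the protein, so measure the heterozygous effect in your own stocks. A wild-type allele may protect proteins that act singly or exchange rapidly, but demonstrate this first.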